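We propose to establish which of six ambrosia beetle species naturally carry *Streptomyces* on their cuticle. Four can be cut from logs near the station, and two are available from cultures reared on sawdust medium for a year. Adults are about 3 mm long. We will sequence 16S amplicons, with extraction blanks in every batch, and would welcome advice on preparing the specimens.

Reagent contamination is the usual objection with insects this small, but your blanks should expose it. My concern is that you are assigning a bacterium to one layer of a body. Any measurement that takes in adjoining compartments credits their contents to the one under study. Microscopists following surface receptors meet this when their focus reaches into the cell and records internal receptors too.

Grinding a beetle would likewise let gut residents pass as cuticular, lengthening your host list. For beetles this is only a suspicion, but several fungus-farming ants carry gut *Pseudonocardia* nearly identical to the cuticular kind. Those ants supply a separate warning, since captives can carry surface Actinobacteria that their wild counterparts lack, even though one genus keeps its native strains for years.

Please collect all six species from several wild galleries, preserve them on the spot, and sequence dissected cuticle and gut separately. Compare the reared beetles with wild ones to check for acquisition. Score presence only where field cuticles are consistently positive, and leave any species represented solely by reared or whole specimens as unknown.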